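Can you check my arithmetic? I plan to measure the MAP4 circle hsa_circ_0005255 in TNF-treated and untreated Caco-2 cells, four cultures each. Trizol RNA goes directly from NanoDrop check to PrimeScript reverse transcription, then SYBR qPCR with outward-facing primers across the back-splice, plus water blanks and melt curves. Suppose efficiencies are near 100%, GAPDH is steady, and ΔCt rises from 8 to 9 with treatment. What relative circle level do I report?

Report a relative circle level of 0.5 in TNF-treated cells, meaning a twofold decrease, or 50% of the untreated level.

With ΔCt defined as the circle's Ct minus GAPDH's Ct, ΔΔCt is 9 − 8 = 1, and the relative level is 2^(−1) = 0.5. A higher ΔCt means less template. Efficiencies near 100% justify treating each cycle as a doubling, and steady GAPDH means the shift comes from the target.

Without a DNase step, a little genomic DNA may reach the reaction, but it would need to give a product with your circle primers to be mistaken for the circle. On the ordinary MAP4 gene, those primers point away from each other and cannot amplify exponentially. They face each other only across the back-splice junction, which is formed in the RNA. It would take something unusual, such as a tandem duplication of those exons, to create an equivalent genomic template, and nothing here suggests one. Trace DNA is also negligible beside abundant GAPDH cDNA, so carryover is no reason to change your figure.

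Calculate ΔCt for each of the four cultures per group, and run the statistical comparison on those values. Then convert the mean difference and its confidence limits with 2^(−ΔΔCt). You can write that TNF reduced hsa_circ_0005255 to 0.50 times the untreated level, normalised to GAPDH, giving that interval and n = 4 per group.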